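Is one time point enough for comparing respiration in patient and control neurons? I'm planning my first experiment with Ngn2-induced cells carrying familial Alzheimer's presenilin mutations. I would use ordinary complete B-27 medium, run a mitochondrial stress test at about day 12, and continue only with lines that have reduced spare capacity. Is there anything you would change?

Add a second medium and a later reading, or you could throw away useful lines. Presenilin-mutant Ngn2 neurons have normal spare capacity at day 12 in antioxidant-rich medium. In a reduced-antioxidant recipe they fall behind controls, by day 12 if miR-9/9* and miR-124 are co-induced and by day 20 with Ngn2 alone. Experience isn't uniform across labs, so try it side by side in your cells.

After five days in 2 µg/mL doxycycline, withdraw it and leave half of each line's wells in your usual medium. Give the rest Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days.

On days 12 and 20, count cells and calculate spare capacity as (maximal − non-mitochondrial)/(basal − non-mitochondrial). If the recipe brings out or increases a deficit, does so again in a fresh batch and keeps controls healthy, make it your main medium. Otherwise, stay with complete B-27.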